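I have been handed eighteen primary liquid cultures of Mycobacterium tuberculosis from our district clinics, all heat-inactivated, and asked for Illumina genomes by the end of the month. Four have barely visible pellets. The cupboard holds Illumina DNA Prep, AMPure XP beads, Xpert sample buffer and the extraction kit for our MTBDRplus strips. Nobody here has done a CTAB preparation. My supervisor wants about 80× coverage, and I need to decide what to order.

I may not need a new extraction kit. My first instinct is to cross off GenoLyse, the strip kit, because it is alkaline and the transposase needs double-stranded DNA. But that argument would cost me a working option. With precipitation and beads, GenoLyse can sequence about as well as CTAB, even though nobody has established why.

I cannot extend that trust to the Xpert buffer. Its extracts can look plentiful and still fail library preparation, so choosing by yield could lead me straight to the wrong reagent.

The evidence rests on few, pooled cultures, so I will pilot individual ones, including a portion of one thin sample.

1. I will wash the inactivated cells in saline and treat them with DNase to reduce foreign DNA.
2. I will run GenoLyse as directed, lengthening the 95°C incubation to ten minutes, and then centrifuge for ten minutes at 21,000 × g.
3. To 190 µL of supernatant I will add 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol.
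4. After an hour at −20°C, I will spin for ten minutes at 4°C, rinse with 70% ethanol, dry the pellet and take it up in 20 µL of water.
5. I will purify that with 20 µL of AMPure XP beads.
6. I will screen by PCR for about 600 bp of mycobacterial DNA, and then make the libraries.

Yields should generally exceed 100 ng, but around 10 ng can suffice, so I will not discard the thin samples or worry much about A260/230. PCR-positive extracts occasionally fail too. I will therefore look for libraries of at least a few ng/µL, with fragments of roughly 450–650 bp, and then check mapping and depth.

At about 22× per million 150-base reads, I will request four million reads each. If the pilot holds up, the rest can follow.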